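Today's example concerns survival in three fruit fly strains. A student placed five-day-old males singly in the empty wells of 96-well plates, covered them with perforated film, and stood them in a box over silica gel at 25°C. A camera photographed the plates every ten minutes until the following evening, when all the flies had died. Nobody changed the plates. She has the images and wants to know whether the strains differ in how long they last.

Compare the survival curves in the ordinary way, and keep the protocol as it is.

You would have reason to hesitate if these flies had spent weeks sealed in with moist food. In that housing, water condenses into droplets that appear to cause accidental deaths, and some strains are more vulnerable than others. You would then replace plates every two or three days, since roomier wells do not help and may be worse for old flies. But look at what she put in the wells. Each holds a fly and nothing else, and it exchanges air with a box of desiccant. There is no wet food to supply droplets, so transfers would only interrupt the exposure she wants to measure.

So let us do the analysis. First, set time zero to the moment the plates entered the box. Exclude flies that were already dead or injured at loading, and report how many there were.

Second, take each fly's last movement as its estimated time of death, checking later images to confirm that it never moved again. If a fly escaped, censor it at the last image in which you can see it.

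Third, draw a Kaplan–Meier curve for each strain. Begin at one, and at each death time multiply by one minus d over n, where d is the number dying and n is the number at risk just beforehand. Report the median survival with its confidence interval.

Fourth, compare strains with a log-rank test, stratified by plate if each plate holds all three. Adjust any pairwise tests for multiple comparisons, and see whether replicate plates agree.

Finally, name the trait correctly. A strain that consistently lasts longer here is more resistant to desiccation without food. She can report that directly, and she has no need to repeat the work with plate changes.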